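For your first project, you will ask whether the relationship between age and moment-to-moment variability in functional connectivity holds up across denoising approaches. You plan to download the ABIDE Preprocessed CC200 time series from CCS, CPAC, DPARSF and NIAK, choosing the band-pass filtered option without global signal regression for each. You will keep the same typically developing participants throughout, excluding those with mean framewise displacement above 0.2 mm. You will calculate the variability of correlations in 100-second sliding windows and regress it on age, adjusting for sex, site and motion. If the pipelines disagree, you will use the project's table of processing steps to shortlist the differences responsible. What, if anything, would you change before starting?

Using the same participants and atlas throughout removes two obvious reasons for disagreement. Adjusting for site and motion is sensible too. A much stricter motion limit would discard many children and narrow your age range, while a much looser one would admit more artefact, so I would keep 0.2 mm.

Next, think about the window. At 20 seconds, correlations would swing wildly from sampling error. At 300 seconds, many scans would hold barely one window. Your 100 seconds spans one cycle at the nominal lower filter edge of 0.01 Hz, which is a reasonable compromise, provided you convert it using each site's repetition time.

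How much information does that window contain, though? A band from 0.01 to 0.1 Hz gives at most about eighteen independent observations, so a weak correlation will fluctuate by roughly 0.25 even when the true connectivity never changes. Narrow the band and that fluctuation grows. Leave higher frequencies in and it shrinks, while more breathing and motion artefact may enter. Your outcome therefore depends steeply on the filtering each file actually received.

The calculation also assumes that consecutive rows are evenly spaced in time. NIAK's processing includes scrubbing, and if frames were removed, a fixed number of rows can span more than 100 seconds and join separated moments. Since younger children tend to move more, this could vary with age in a way that mean displacement does not fully capture.

That matters for your last step. The table describes what each pipeline was meant to do, and a shared download label does not establish equivalent output. If the effective filtering differs, you could blame the nuisance regressors for a disagreement caused by bandwidth, and the table would never correct you.

I would keep the design, but make two checks on the downloaded series before fitting age. Compare power spectra across pipelines for the same people, and compare row counts with the acquired volumes. Treat any pipeline with a different passband or missing interior frames separately from the main comparison. I cannot say that the files will differ, but I am confident these checks should precede any explanation.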